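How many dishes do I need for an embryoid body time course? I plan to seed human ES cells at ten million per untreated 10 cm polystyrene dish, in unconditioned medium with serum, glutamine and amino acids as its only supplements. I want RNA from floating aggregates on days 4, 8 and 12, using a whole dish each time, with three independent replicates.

Best answer: Your arithmetic depends on an uncoated surface keeping cells afloat, and that can change with the medium and its additives. Under continuous 10 µM Y-27632 in fibroblast-conditioned medium, sparse human ES cells attach to this same plastic and self-renew separately, with weakened junctions. Collecting the liquid would then miss most of them.

That behaviour needs ROCK inhibition, however, and your recipe contains no inhibitor. Dense seeding in unconditioned medium is the standard way to obtain embryoid bodies. Set up three dishes on each of three independent occasions, making nine dishes and ninety million cells, and collect the floating aggregates as planned.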